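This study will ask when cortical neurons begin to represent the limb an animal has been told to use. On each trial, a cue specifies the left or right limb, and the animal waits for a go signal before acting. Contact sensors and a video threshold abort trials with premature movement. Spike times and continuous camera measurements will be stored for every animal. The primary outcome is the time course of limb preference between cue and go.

Behavior will be analyzed first, because movements too small to abort a trial can differ by instruction and create apparent neural preference. Within each animal's accepted trials, cross-validated linear discriminant analysis will predict the instructed limb from cue and delay motion, measured against a pre-cue reference. Accuracy will be compared with a shuffled-label distribution. Where motion is informative, tuning will be reported as possibly movement-related. Planning claims, particularly about brief post-cue peaks, will require tuning in animals whose motion is uninformative. Isometric contraction will remain unexcluded without muscle recordings.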